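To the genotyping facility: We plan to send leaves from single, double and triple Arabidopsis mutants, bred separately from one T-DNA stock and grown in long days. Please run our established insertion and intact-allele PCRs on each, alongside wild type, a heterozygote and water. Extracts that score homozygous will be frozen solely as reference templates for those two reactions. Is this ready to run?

Reply: A failed intact-allele assay could mimic homozygosity, but your wild type and heterozygote would expose that.

I did pause over separately bred relatives being accepted on one local test. Lines sharing a T-DNA can differ by a large rearrangement beside it and still give identical bands, probably because their founders drew different versions from a mixed stock. In a growth comparison, the effect of duplicated neighbours could then be credited to the intended mutations.

That error requires a conclusion reaching beyond what the primers test. Your extracts will serve only as templates for these same reactions, so they need only contain the insertion and lack the intact allele. The paired PCRs establish exactly that, whatever lies farther along the chromosome. Send the leaves as planned, and we will freeze each extract that gives the insertion band alone.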